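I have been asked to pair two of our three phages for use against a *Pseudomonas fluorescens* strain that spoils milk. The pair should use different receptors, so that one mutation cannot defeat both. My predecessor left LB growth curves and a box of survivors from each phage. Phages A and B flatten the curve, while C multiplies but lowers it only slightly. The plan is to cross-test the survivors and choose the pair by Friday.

The pairing needs real receptor mutants, and C's survivors may be sensitive cells that displayed little receptor in LB. I will first grow the parent with and without C, at one phage per cell, in LB and acetate minimal medium. I will divide each infected curve's area by its control's, and pick a medium with a low ratio and visible clearing. Precultures, fresh selection, purification and adsorption tests will stay in it. Medium changes have mixed results across labs, so I must see clearing myself, with all three phages, before cross-testing.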